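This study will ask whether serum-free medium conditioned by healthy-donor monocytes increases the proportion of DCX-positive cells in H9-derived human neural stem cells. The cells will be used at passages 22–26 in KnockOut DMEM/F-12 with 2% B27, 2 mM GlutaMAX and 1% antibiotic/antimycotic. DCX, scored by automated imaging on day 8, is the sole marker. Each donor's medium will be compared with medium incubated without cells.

**Suitability of the cultures.** A differentiation response to monocytes can be missed in embryonic stem cell-derived neural stem cells in two ways, both known from at least one line. Neurobasal/B27 leaves DCX and A2B5 flat, and cells at passages 20–30 give no A2B5 increase even in KnockOut DMEM/F-12/B27. This study measures only DCX, whose rise persists at those passages in the chosen base. Neither problem applies, so younger cells and a second base are unnecessary.

**Treatment.** CD14+ monocytes will be held for 48 hours at 2 × 10^5 per 200 µl in serum-free oligodendrocyte precursor cell spontaneous differentiation medium, and their viability will be recorded at harvest. Control medium will undergo the same incubation. Replicate wells will receive each medium at 5%, 12.5% or 25%, with an 80% change on day 4 and fixation on day 8.

**Scoring.** A single DCX threshold will be set for each staining run, with treatment labels concealed. We will record total nuclei, DCX-positive cells and their ratio for every well. Exclusions for failed staining or imaging will be made before unblinding.

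**Comparison.** Replicate wells will be averaged, making the donor the unit of analysis. The primary estimate will be the mean paired difference in DCX-positive fraction between 25% conditioned medium and its same-plate control, with a 95% confidence interval. The lower doses will describe the dose response.

**Interpretation.** Absolute counts will accompany the fractions, because reduced growth or survival of DCX-negative cells can also raise the proportion. An increase will be described as a change in an early neuronal marker, without a claim about mature neurons. An unchanged fraction will be reported with its interval and the quality-control results.

The study will proceed with the existing passage 22–26 cultures and the standard paired analysis.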